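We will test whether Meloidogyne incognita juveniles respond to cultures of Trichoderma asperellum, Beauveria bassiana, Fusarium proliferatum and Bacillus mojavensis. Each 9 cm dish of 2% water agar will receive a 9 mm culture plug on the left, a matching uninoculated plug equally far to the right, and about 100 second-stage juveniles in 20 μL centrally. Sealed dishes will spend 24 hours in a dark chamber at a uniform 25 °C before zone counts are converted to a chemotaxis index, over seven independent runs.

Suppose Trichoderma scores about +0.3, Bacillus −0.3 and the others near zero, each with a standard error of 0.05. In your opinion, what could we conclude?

You could conclude that, under these conditions, the juveniles are attracted to the Trichoderma culture and repelled by the Bacillus culture, with no detectable preference for or against Beauveria or Fusarium.

Provided the standard errors come from the seven independent runs, both responses lie about six standard errors from zero. Their 95% confidence intervals are roughly +0.18 to +0.42 and −0.42 to −0.18, and both would survive correction for four comparisons. With the usual index, a magnitude of 0.3 represents about a 65:35 split among juveniles choosing a side, which is a moderate preference. The other two cultures have intervals of about ±0.12, so weak responses to them remain possible.

Because the culture always sits on the left, it is reasonable to ask whether the setup itself pushes the nematodes one way. That would require a directional cue, and sealed dishes in darkness at a uniform temperature offer little in the way of light, heat or drying gradients. More decisively, all four treatments share the layout. A side bias would shift them all in the same direction and could not produce both +0.3 and −0.3. For a substantial bias to be hidden, Beauveria and Fusarium would each have to cancel it almost exactly. The fixed position therefore does not change the interpretation, and the matching uninoculated plug accounts for attraction to the medium itself.

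Report the four indices with their confidence intervals, describing moderate attraction to T. asperellum cultures and moderate avoidance of B. mojavensis cultures after 24 hours on water agar.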